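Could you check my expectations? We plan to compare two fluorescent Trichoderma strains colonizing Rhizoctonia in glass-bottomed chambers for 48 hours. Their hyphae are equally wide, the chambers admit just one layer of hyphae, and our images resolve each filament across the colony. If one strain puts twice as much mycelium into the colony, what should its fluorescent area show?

You are inferring an amount from an area, which can go wrong when material piles up or lies out of sight. On ordinary plates, Trichoderma can creep beneath its host or thicken over the same ground, so similar coverage can conceal unequal colonization, and it takes qPCR of the whole colony to count the difference.

That requires room for growth that the image doesn't register, and your chambers offer none. Nothing can stack or pass underneath, and closer packing appears as additional resolved filaments. With equal widths, expect about twice the fluorescent area. Measure it within each Rhizoctonia outline and compare the strains as planned, treating chambers as replicates.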